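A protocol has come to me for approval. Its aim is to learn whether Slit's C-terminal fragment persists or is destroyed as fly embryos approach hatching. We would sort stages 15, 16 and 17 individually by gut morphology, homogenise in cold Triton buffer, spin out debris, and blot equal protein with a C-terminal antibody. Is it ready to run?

Mixed ages often blur a time course, but sorting each embryo takes care of that. I'm less comfortable that disappearance will be read as destruction when part of every sample goes in the bin. A molecule that becomes insoluble leaves the same blank as one that is degraded, even while its precursor extracts perfectly well. If the fragment stays with our debris, we could announce turnover, or an end to cleavage, while it is still in the embryo.

It may not behave that way for us, since results vary among labs without explanation. The fragment can be easy to see at roughly 80 kDa without collagenase, or rarely seen until collagenase treatment shows it at roughly 40 kDa. Its absence alone measures neither cleavage nor decay, so the protocol needs a recovery check first.

I'll add inspection of both sizes and a blot for the 150 kDa N-terminal fragment at every stage. Wherever the C-terminal band is missing, we'll examine the debris in hot SDS and the medium from about 75 gently dissociated embryos. We'll also incubate washed cells with and without collagenase, blotting supernatants and pellets for signs of matrix retention. Until then, a blank gets recorded as "not detected under our extraction conditions".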